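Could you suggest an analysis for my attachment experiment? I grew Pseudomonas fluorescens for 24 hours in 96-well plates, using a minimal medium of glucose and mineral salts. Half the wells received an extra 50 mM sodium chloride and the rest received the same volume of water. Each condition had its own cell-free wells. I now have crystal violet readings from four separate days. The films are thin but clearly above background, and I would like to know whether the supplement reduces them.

Crystal violet readings include any dye held by material on the plastic. When the supplement is a protein, that contribution can be larger without bacteria, so subtracting a matched blank can create false inhibition. Your supplement is sodium chloride in a protein-free medium, so ordinary blanking applies.

Average the replicate wells for each day and subtract the corresponding cell-free mean. Then calculate the salt-treated value minus the water control, and report the mean of those four daily differences with a confidence interval.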